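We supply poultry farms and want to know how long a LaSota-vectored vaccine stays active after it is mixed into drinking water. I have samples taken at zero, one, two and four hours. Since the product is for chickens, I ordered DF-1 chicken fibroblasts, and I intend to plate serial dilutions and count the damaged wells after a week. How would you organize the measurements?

Cells can support a virus without showing it. DF-1 may look normal despite LaSota infection, making active vaccine appear dead, and HEK293 may show too little rounding to score reliably. Plate your dilutions on adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin instead. At days 4 and 7, record clumps of rounded cells or disrupted monolayers, against mocks given the same water and trypsin. Few constructs have been examined, so first compare cells on triplicate plates using freshly reconstituted product. A GFP substitute cannot show whether your vaccine is readable.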